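A hasty reader, seeing no rings in a peptide exposed to the ring-forming enzyme ProcM, would declare the enzyme inactive. Yet a FLAG detection tag on the peptide can prevent modification, possibly through its dense charge. With the more neutral HA tag, the reaction can proceed.

Worm genetics offers a similar trap. A fluorescent tag slightly weakens the developmental protein LIN-28, although the animals look normal. Deleting the gene's repressive sites then fails to cause the defects seen in untagged worms, so the sites seem dispensable. In each case, something added for detection reduces function, and the loss is misread as biology.

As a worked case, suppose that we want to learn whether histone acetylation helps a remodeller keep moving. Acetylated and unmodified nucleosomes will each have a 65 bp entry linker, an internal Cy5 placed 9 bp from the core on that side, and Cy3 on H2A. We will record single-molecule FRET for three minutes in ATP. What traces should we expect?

Here too, the modified part must take part in the reaction, where its bulk could interfere. The dye is part of the substrate, as FLAG is, and the nucleosome may look as normal as the tagged worm. Once pulled into the core, the dye may obstruct sliding. Both samples could then show gradual rises with abrupt resets, understating persistence and perhaps concealing an effect of acetylation. Not all laboratories find such interference, and the steric explanation is unproven.

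Expect, therefore, that some resets may be dye-induced failures, and check before comparing histones. For each histone state, run entry-labelled, exit-labelled and unlabelled nucleosomes in a native-gel sliding assay. Compare band positions and product intensity divided by total nucleosome intensity, switching to the exit label if the entry label impairs sliding. Binding is a separate complication, capable of about half the rise and similarly frequent resets. Record ATP-free and non-hydrolysable-analogue controls, and count only what exceeds them as motor activity.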